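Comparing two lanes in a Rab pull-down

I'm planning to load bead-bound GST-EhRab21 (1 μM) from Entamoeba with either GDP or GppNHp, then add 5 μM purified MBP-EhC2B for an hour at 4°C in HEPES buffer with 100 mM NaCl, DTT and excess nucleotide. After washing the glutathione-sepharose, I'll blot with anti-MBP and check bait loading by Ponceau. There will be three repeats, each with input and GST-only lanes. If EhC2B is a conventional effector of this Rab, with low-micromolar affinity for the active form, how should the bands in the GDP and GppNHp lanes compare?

The GppNHp lane should show a clearly stronger MBP-EhC2B band, because effectors recognise the active conformation. At 5 μM, the prey should occupy a substantial fraction of active bait, although washing will remove some.

Could MBP itself stick to the Rab? To mimic your result, it would have to prefer the GppNHp form, which is very unlikely for this soluble, generally inert tag. Ordinary stickiness would add similar background to both lanes.

With comparable Ponceau staining, and the usual few millimolar magnesium to keep nucleotide bound, expect a clear GppNHp band, a faint or absent GDP band, and little or nothing with GST alone.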